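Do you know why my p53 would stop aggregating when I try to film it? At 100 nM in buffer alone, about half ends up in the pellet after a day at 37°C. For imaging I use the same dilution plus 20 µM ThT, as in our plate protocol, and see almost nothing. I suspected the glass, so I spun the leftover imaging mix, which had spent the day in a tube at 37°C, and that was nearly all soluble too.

The ThT is my main suspect, so drop it to 1 µM. Even 10 µM can suppress aggregation of dilute full-length p53, whereas 1 µM should show individual aggregates with little interference. Your leftover mix stayed soluble without seeing glass or the microscope light, and a 200-fold excess of dye could plausibly bind early species. Solvent from the dye stock is the other candidate.

Using one p53 dilution, set up dark tubes with 0, 0.2, 1, 5 and 20 µM ThT, plus a solvent-only control. After a day at 37°C, spin and blot the total, supernatant and pellet. If pelleting falls with dye but not solvent, film at the lowest dose that shows particles and matches the dye-free tube.

If that is too dim, average about 50 frames of 50 ms before adding more dye, or aggregate without dye and stain timed aliquots just before imaging. Even amorphous p53 aggregates generally bind ThT, but if yours stain poorly, try a few percent labelled p53, validated with the same spin.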